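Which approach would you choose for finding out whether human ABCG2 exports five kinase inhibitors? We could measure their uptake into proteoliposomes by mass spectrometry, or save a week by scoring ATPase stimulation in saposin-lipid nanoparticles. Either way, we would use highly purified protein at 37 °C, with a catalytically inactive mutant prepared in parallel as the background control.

Contaminating ATPases would be most people's worry, but the mutant control accounts for them. The shortcut's weakness is that it recognises cargo by comparison with an idle rate, which the artificial membrane helps to set. Raise that rate sufficiently, and something that is really carried will make the enzyme slower.

Saposin particles might raise it, in which case you could overlook exported drugs. That is only a suspicion for your scaffold, but it happens in MSP1D1 nanodiscs. Topotecan, a stimulator in liposomes, slows ABCG2 there, probably by hindering closure, while the smaller estrone-3-sulfate shows that further stimulation remains possible.

Choose uptake, comparing each drug with and without ATP and against the mutant. If you want the particles for later screening, first compare their absolute rates with those of liposomes, using no drug, 50 µM topotecan, 50 µM estrone-3-sulfate and a known inhibitor. Opposite responses to topotecan would show that the reversal extends to your scaffold.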